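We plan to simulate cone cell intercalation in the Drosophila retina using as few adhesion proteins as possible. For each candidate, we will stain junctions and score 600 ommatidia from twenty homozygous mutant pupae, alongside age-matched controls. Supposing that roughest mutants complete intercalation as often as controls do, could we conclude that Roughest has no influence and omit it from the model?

Review: Sample size would be most readers' question, but twenty animals should reveal any large defect. What limits the inference is that every cell changes together. An outcome governed by the ratio of opposing forces can be indifferent to weakening both, yet sensitive to weakening one.

Competing cone cell junctions probably behave like this. Intercalation finishes in roughest homozygotes but often fails when only certain cells are mutant, so your model would omit a protein that can disrupt it.

You could conclude only that intercalation finishes when all cells are mutant, leaving a role for differences between neighbors untested. Before dropping Roughest, make small, marked FLP/FRT clones with the same allele. Tabulate failures by which cone cells and primary pigment cells are mutant, against wild-type clusters in those retinas and your homozygotes. Include the pigment cells even if the simulation ignores them: with both mutant, expect roughly two thirds of clusters to be defective.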